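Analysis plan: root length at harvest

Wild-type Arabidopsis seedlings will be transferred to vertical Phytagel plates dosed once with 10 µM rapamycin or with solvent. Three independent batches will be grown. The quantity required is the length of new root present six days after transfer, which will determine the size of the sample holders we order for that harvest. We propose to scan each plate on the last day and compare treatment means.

The single final scan will be retained. An endpoint causes trouble when it is used to judge sensitivity to a drug whose effect fades. Rapamycin's effect does fade under these conditions, within one or two days, so a sensitivity study would need daily growth divided by same-day control growth. Our question, however, is how much root grows in six days after one dose. The total measures exactly that, whatever the timing or cause of recovery.

Both treatments will contain 0.1% DMSO. Tips will be marked at transfer, and each root will be traced from mark to tip on the day-six scan. We will average within plates and summarise by batch, then report the treatment means and their difference with a confidence interval. We will also give the range of individual lengths, since the holders must fit the longest roots.

We expect treated and control totals to be similar and will describe them as six-day growth after a single dose. Holders will be ordered from those measurements.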